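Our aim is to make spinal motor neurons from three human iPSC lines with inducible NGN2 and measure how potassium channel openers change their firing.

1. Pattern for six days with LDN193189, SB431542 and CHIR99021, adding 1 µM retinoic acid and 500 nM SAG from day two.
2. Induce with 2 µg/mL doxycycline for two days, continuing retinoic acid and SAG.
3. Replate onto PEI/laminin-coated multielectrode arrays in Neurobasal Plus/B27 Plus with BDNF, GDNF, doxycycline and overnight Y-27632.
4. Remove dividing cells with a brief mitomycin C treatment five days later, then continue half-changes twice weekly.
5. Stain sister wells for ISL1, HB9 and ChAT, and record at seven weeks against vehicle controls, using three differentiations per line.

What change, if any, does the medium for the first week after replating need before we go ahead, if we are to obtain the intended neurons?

Retinoic acid and SAG disappear at step 3, so I need to work out how settled the cells' identity will be by then. They will have had about six days of both signals and only two days of doxycycline. I would expect a mixture of OLIG2-positive progenitors and cells just leaving the cycle, with many yet to establish the ISL1, LHX3 and HB9 programme that holds motor neuron identity in place.

The replating medium would suit ordinary NGN2 neurons, where the remaining job is to keep the cells alive and let them mature. Here it also has to carry them through a choice of subtype. NGN2 drives neuronal differentiation strongly, but does not by itself specify a motor neuron. Hedgehog signalling maintains the ventral progenitor state, and retinoid signalling cooperates with NGN2 to turn on motor neuron genes. BDNF and GDNF support survival without replacing either signal. Continuing doxycycline while withdrawing both therefore risks pushing the less committed cells into other neuronal fates, to different degrees in the three lines.

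I see no similar reason to restore LDN193189, SB431542 or CHIR99021, since neural induction and the initial caudal shift should be complete. Overnight Y-27632 covers the stress of dissociation, and PEI with laminin is a suitable surface. Mitomycin C should remove cells that keep dividing, but it will spare postmitotic neurons of the wrong type.

Those neurons could look healthy and fire well, and the arrays would record their responses to potassium channel openers along with those of the motor neurons. Vehicle controls would not separate the two. The sister-well stains would reveal a mixed culture, but only after the chance to correct it had passed.

Some motor neurons would probably form with the outline as written, and I cannot say how large the shortfall would be. I am fairly confident, though, that this withdrawal comes early enough to be an avoidable risk. I would keep 1 µM retinoic acid and 500 nM SAG in the medium for the first week after replating, replenishing them about every other day and after the mitomycin washout. After that week, they can be diluted away through the planned half-changes.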